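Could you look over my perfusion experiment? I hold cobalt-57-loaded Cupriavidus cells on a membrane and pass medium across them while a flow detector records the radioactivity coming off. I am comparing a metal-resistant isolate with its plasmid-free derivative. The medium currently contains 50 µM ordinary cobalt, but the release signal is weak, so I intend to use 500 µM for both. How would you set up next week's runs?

First find the cobalt concentration that halves each strain's growth. Perfuse at about a tenth of that, well above tracer levels, then try doses on either side. Near the inhibitory level, incoming cobalt may impair cells or dilute their internal label, so 500 µM could weaken your signal. Digest matched membranes before and after perfusion and measure total cobalt by ICP-MS. If release slows while cobalt content soars, reduce the dose, and do not infer that total export fell. This reasoning rests on limited zinc evidence, so let those measurements decide.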